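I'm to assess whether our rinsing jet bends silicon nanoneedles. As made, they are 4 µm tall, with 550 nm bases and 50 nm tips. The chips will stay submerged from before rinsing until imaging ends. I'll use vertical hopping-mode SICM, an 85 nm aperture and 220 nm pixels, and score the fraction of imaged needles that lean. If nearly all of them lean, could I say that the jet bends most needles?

Drying could bend them too, but these chips never leave the liquid.

My real problem is that the property I'm scoring may determine what gets counted. If one orientation trips a detector and another doesn't, the detected population is biased before I analyse it.

Upright, these needles present walls under 4° from the pipette's axis, probably obstructing too little current to reach the setpoint. Bent ones expose a flank and can show up. A few casualties among many unseen survivors could therefore look like wholesale damage.

So I couldn't say it: straight, sharp needles can vanish from vertical scans. I'll lower the pipette and hopping axis to 33° above the chip, hop more than 7.3 µm, and judge lean only after rotating into substrate coordinates. Given the sparse evidence, I'll first scan an unrinsed array, where every expected position should show a needle, and use electron microscopy to check that scanning itself bends none.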